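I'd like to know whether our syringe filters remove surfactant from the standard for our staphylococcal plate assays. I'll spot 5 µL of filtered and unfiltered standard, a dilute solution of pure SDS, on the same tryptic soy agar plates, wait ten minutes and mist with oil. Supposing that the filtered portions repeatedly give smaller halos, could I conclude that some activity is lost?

A signal that depends on transport can favour whichever material moves most easily. In mapping proteins on DNA, some sites likewise look heavily occupied, probably just because their DNA is easier to recover. Halos can misorder staphylococci in a comparable way, with poorly soluble peptides probably staying too near the colony to get full credit.

For that to happen, the samples must contain different surfactants. Both of yours contain only SDS, with the same surface and time in which to spread. A consistently smaller halo would therefore indicate that the standard loses activity during filtration. Run the comparison as planned, photographing straight after the mist and comparing spots within each plate.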